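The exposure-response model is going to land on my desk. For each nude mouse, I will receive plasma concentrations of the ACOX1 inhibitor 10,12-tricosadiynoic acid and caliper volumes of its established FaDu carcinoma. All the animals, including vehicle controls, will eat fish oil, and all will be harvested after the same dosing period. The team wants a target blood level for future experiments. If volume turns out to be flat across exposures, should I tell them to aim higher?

I can't recommend that from volume alone. In nude mice on fish oil, this compound reduces non-necrotic cancer cells in sections of established FaDu tumors without a detectable change in caliper size. A flat curve could send us chasing higher exposures when the present ones already have an effect. My model needs a cell count for each mouse, so I must reserve the tumors now.

I'll have them fixed in 4% paraformaldehyde, embedded in paraffin and cut at 5 µm, with tears logged by group. After dewaxing, I'll block endogenous peroxidase and heat the slides in 10 mM citrate, pH 6.0. Pan-keratin antibody (Dako M3515, 1:50), followed by a peroxidase-linked secondary and fluorescent tyramide, will mark the cancer cells. Hoechst 33342 at 1:1000 will mark nuclei.

Someone else should code the slides so that I know neither treatment nor exposure. I'll scan whole sections at 20×, count non-necrotic, keratin-positive cells in QuPath, and compare treated mice with their fish-oil vehicle controls. If low counts go with torn sections, I'll recut. If the difference survives in intact ones, I'll confirm it at several depths. Then I'll plot counts and volumes separately against exposure, describing the counts as a response in sections because their accuracy for total cancer burden is unproven.

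Reading over these notes, my officemate asks, "But does anyone know why you'd see fewer cells in a lump that's just as big?"

"It hasn't been settled," I say. "Fluid and dead tissue could be filling the space. Or the calipers could be too noisy, with tears and biased scoring making the slides look more impressive than they should. In either case, volume alone is a poor reason to raise the dose. I'll propose a target once I have blinded counts from intact sections."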